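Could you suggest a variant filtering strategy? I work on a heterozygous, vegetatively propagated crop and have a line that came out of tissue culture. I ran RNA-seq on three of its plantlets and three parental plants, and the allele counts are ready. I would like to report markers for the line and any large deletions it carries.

The usual approach keeps only differences shared by all replicates, but plantlets can be chimeric or carry different deletions, so it can erase even the line's predominant deletion. Reserve that rule for point markers.

For deletions, take sites heterozygous in every parental plant and examine each plantlet separately. Keep runs of neighboring genes showing complete or partial allele loss, even when only one plantlet has them. Then genotype those regions in DNA from dozens of plants and several organs, alongside the parent, to learn how widespread each is, and confirm copy number.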